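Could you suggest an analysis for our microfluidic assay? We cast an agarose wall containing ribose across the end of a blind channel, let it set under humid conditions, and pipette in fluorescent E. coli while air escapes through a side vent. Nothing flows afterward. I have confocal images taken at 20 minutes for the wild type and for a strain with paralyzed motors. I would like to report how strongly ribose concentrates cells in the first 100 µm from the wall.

Cells that cannot swim are often nearly missing beside a gel that was in place before they arrived. The wet surface probably retains a stagnant film that loading fails to replace. Crossing it takes about t = w²/(2D). For an illustrative width w of 50 µm, paralyzed cells (D about 0.2 µm²/s) need nearly two hours, whereas swimmers (a few hundred µm²/s) need seconds.

Expect your paralyzed profile to start near zero and climb to a plateau. Dividing by it would make even an indifferent swimmer look attracted, so your reference has to swim.

1. Prepare wild type with a buffer-only wall, and a swimming mutant lacking Trg, the receptor for the ribose response, with a ribose wall. Neither should accumulate much. The mutant also accounts for ribose consumption.
2. Image about four independently cast devices per condition at 20 minutes, sampling both ends of each wall's face.
3. Set zero at the agarose surface in transmitted light, since the first cells may lie farther out.
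4. Measure cells per area in strips parallel to the wall, at most 10 µm wide. Divide each profile by its distant plateau.
5. Record where the paralyzed profile reaches half its plateau. This estimates your gap width.
6. Divide the normalized wild-type ribose profile by each swimming control. For your summary, take the ratio of their mean normalized densities over the first 100 µm.

The evidence for this gap comes from one chamber design, and the film explanation is untested, so check your device using paralyzed cells and a buffer-only wall. A loading gap should be there immediately, exclude cell-sized inert beads, and admit swimmers. If swimmers stay out too, look for a thin skirt of gel or a misplaced boundary. If the gap widens, look for unintended flow.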